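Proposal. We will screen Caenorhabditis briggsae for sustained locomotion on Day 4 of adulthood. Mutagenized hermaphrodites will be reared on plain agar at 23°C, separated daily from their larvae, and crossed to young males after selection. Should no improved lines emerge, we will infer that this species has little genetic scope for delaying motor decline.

Review. Young animals masquerading as vigorous old ones would be the standard criticism, but daily separation deals with that.

My reservation is that success requires old individuals to become parents. Under that requirement, a failure to propagate looks exactly like a failure to find anything. If your best movers leave few progeny, you will lose their alleles and underestimate the species' capacity for improvement. An empty screen would not support your inference without figures on recovery.

Mating alone may also not give the best recovery available. In C. elegans at 23°C, 25 µM FUdR from 48 to 72 hours after egg preparation, followed by drug-free plates, can increase progeny from Day 4 matings. That finding is thinly supported and unexplained, so for C. briggsae it is only a lead. Please test a one-day pulse spanning late L4 to young adulthood against no treatment, each with and without young males on Day 4. Count viable offspring and the proportion of mothers producing any, and adopt the pulse with mating if it improves recovery.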